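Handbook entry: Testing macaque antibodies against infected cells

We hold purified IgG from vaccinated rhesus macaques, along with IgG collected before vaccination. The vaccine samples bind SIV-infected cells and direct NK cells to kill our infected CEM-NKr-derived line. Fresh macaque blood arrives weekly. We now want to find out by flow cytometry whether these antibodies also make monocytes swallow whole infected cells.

1. **Use infected primary macaque CD4+ T cells as targets.** Killing needs only contact, but engulfment requires enclosure. CEM-NKr cells can give no uptake with active antibody, probably because they are larger than monocytes. Primary T cells are smaller. Aim for 10–40% p27-positive cells.
2. **Pilot dose, timing and targets.** This advice comes from human cells, size is an unproven explanation, and results vary between labs. Compare both targets directly before trusting a negative with the line.
3. **Coat 30,000 targets for 30 minutes at 37°C.** Start at 0.05–1 µg/mL, though polyclonal IgG may need more. Include prevaccination and no-antibody wells to establish background.
4. **Add 90,000 dye-labeled monocytes for three hours.** Uptake may take two hours to appear.
5. **Wash, stain surface CD3, fix, permeabilize and stain SIV p27.** Positive monocytes should lack surface CD3, which marks attached targets.
6. **Set the p27 gate on no-antibody wells.** Subtract the percentage of p27-positive monocytes with prevaccination IgG from that with vaccine IgG to remove nonspecific uptake.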